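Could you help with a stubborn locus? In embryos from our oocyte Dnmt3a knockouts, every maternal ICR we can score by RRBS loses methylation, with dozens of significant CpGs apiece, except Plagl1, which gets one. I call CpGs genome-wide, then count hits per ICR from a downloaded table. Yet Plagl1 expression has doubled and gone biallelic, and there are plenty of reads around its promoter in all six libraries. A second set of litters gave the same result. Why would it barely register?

My best bet is that your table splits or clips the real Plagl1 (Zac1) ICR, leaving the covered CpGs in a gap or just outside. Doubled, biallelic expression says the imprint is lost, and new litters would reproduce an annotation error perfectly. Check that the table's genome build matches your alignment, and whether one continuous entry covers the germline DMR, the CpG island at the imprinted promoter and first exon.

The quickest test is to load the intervals and per-CpG methylation for all six libraries into IGV, including nonsignificant sites, gaps and 1 to 2 kb flanks. Look for a block near 50% in controls and near zero in mutants. Merge or extend intervals only as far as that pattern continues, since uniform padding can add nonimprinted DNA. Recount with the same boundaries in every sample, confirm them in your second set of litters, and report original and revised results. Then check the other entries too, though most should be fine.

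If the interval is right, count how many of its CpGs were actually tested. Reads around the promoter may come from MspI fragments that miss the DMR, or one library may fall below a coverage filter required in all samples. Relax that filter or pool counts across the region within each embryo. If many CpGs were tested and clearly drop, inspect their adjusted P values and your overlap code.

Should RRBS really miss the region, bisulfite pyrosequencing or amplicon sequencing on the remaining DNA will settle it. Either way, report methylation difference and CpGs covered per ICR, since hit counts largely reflect coverage and CpG density.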